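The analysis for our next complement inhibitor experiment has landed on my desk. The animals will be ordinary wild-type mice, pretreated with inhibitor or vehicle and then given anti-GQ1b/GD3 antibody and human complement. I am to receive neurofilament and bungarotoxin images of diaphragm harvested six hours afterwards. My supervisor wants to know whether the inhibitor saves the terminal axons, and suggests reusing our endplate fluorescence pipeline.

Does the pipeline fit this injury? I would score shape for anti-GM1 in mice with neuron-only complex gangliosides, where stained fragments often remain and software can miss protection. But ours are wild-type mice receiving anti-GQ1b/GD3. Their neurofilament is often gone by six hours, and signal measurement detects protection.

I will keep imaging settings uniform and unsaturated, define endplates by bungarotoxin, and measure neurofilament over them on coded files. Then I will compare the per-mouse averages between groups. I am using the existing pipeline.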